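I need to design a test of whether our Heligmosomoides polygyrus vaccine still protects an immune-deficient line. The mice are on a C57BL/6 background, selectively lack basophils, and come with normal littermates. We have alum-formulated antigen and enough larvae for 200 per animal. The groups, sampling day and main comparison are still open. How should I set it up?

Taking away an immune cell and then injuring a tissue makes me ask whether every group will last until the count. If the missing cell is needed to withstand the injury, unprotected animals drop out and take the comparison with them. That can happen with impaired monocytes: unvaccinated CCR2 knockouts may die with intestinal bleeding as larvae emerge on days 7–9.

My line's defect, however, is confined to basophils, leaving monocytes and macrophages in place. Basophil-deficient mice are used with this challenge without such deaths being reported, and the ordinary design suits them.

I'll cross genotype with vaccine or alum alone, give all four groups 200 larvae, and count adults on day 28 under normal welfare monitoring. Each genotype's protection will come from its own control mean, and the main test will be the genotype-by-vaccination interaction.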